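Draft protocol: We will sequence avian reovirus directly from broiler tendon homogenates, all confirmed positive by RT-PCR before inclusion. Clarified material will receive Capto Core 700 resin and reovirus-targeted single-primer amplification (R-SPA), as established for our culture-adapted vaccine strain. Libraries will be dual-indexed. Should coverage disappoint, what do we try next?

Comments: Virus-free samples would be the usual suspect, but RT-PCR screening excludes them.

Notice instead that the method's expected performance comes from different material, whose composition it takes for granted. Similarly, human serum leads researchers to overestimate one transporter's share of cholesterol export into mouse serum, which possibly holds less of its acceptor. Your vaccine strain probably overpromises too, so poor coverage could wrongly condemn usable tendons.

Even cultured field isolates typically reach only 1–5% viral reads this way, and host rRNA depletion usually raises them past 50%. Include it from the outset, but check it, because tissue is untested.

1. Split post-resin RNA from three tendons.
2. Treat half with chicken 18S, 28S and mitochondrial probes, RNase H, DNase I and beads.
3. Reverse-transcribe, amplify and sequence both halves.
4. Compare viral shares and coverage of all ten segments before pooling the rest.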